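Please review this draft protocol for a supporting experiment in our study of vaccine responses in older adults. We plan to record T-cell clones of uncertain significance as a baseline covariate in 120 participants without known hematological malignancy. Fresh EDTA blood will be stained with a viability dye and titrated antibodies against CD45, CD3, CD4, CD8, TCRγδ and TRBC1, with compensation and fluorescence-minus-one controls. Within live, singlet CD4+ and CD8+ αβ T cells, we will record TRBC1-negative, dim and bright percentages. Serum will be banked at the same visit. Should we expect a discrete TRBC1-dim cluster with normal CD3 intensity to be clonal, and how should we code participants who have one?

Each αβ T cell uses either TRBC1 or TRBC2, so we expect a polyclonal population to split into TRBC1-positive and negative cells, while a clone stains uniformly. A tight dim cluster is therefore suggestive, especially in older adults, in whom small clones are common.

What else could put cells there? The viability, singlet and γδ gates remove the obvious contaminants, and titration and compensation controls address routine staining problems. Low surface receptor would give dim TRBC1, but CD3 travels with the receptor and is normal here. So we seem to have ordinary amounts of receptor binding the antibody weakly. That could be a clone, or it could be many unrelated cells sharing a receptor feature that alters binding. As we recall it, dim staining with the usual TRBC1 antibody can occur on TRBC2-expressing cells, including benign ones, although we cannot say how often. Fluorescence-minus-one controls cannot reveal this because they omit the antibody responsible.

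Adding TRBC2 would clarify which chain the cells use, but we could still argue in a circle. If we select cells for weak cross-reactivity, they may all be TRBC2-positive without being related. Restriction is persuasive when we find it in a population defined independently of the constant chain, and CD4 and CD8 alone give us little means of isolating a small one. The same limitation hides small clones within the bright and negative peaks. Banked serum will not let us revisit those cells.

We should therefore extend the panel before enrollment with TRBC2 and subset markers such as CD5, CD7 and CD57, and call clones from constant-chain restriction within independently gated populations, using a prespecified threshold. A dim cluster with normal CD3 may well be clonal, but counting it automatically risks misclassifying the covariate. Participants with that finding alone should be coded as indeterminate, separately from both clone-positive and clone-negative participants.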